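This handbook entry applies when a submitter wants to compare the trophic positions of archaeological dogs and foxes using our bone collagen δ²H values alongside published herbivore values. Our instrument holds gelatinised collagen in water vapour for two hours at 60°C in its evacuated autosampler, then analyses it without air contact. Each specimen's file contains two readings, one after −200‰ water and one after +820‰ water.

The usual shortcut is to correct everything with a literature exchangeable fraction of 17–25%, but this overcorrects our data. That range is mostly from offline techniques, where re-adsorbed moisture may contribute. Our conditions should give about 6%. For collagen at +60‰ in our light water, assuming 22% adds roughly 50‰, enough to distort a dietary interpretation.

1. Look for paired readings about 60‰ apart. Fractions of roughly 5–10% are ordinary and need no troubleshooting when standards pass.
2. Calculate f = reading difference/(1020α) for each specimen, recording the fractionation factor α. Measuring is necessary because even a halved literature value usually overshoots.
3. Compute δex = α(δwater + 1000) − 1000 and then (δtotal − f × δex)/(1 − f). This isolates the hydrogen that retains the dietary signal.
4. Track f in a house collagen. Results elsewhere are mixed, so 6% needs local confirmation.
5. Establish how the published herbivores were equilibrated, and whether f was measured, before ranking the animals. Otherwise a procedural offset could pass for a trophic difference.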